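A sample stops representing its source when the part left behind differs from the part kept. I met this twice in today's reading.

Adrenal tumour cells plated in a dome of gel can crawl out and form organoids on the surrounding plastic. Anyone harvesting only the dome misses those, and may collect a dense knot of cells that merely resembles one.

Cloudy juice extracts give lower antioxidant readings if filtered before the colour reaction, probably because reactive compounds leave with the pulp. Reacting first and filtering afterwards gives that material a chance to register.

In both, routine handling seems to throw away the very thing being sought. Now for my own job.

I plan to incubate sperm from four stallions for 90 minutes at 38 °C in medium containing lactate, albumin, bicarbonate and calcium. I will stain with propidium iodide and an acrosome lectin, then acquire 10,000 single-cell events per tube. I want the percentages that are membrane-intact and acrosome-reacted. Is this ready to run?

What do I leave behind? Everything that isn't a single cell, which matters if sticking together depends on condition. My gate is the edge of the dome, and clumps lie outside it. In this capacitating medium, motile sperm are known to join head to head while dead ones come loose, so I would be sampling the casualties and blaming the incubation.

As with the juice, order matters, but here I must also break up the clumps, and that damages live membranes. Viability has to be recorded beforehand.

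As written, my plan would understate integrity by roughly 20–30 percentage points and overstate total acrosome reaction. I will measure total motility on a separate aliquot, stain with fixable viability dye for 30 minutes, and fix in 2% paraformaldehyde. After washing come ten minutes in 1% Triton X-100, another wash, and the lectin FITC-PSA in Accumax, with dim cells scored as reacted. If percent intact falls more than about four points below motility, I will look for remaining clumps.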